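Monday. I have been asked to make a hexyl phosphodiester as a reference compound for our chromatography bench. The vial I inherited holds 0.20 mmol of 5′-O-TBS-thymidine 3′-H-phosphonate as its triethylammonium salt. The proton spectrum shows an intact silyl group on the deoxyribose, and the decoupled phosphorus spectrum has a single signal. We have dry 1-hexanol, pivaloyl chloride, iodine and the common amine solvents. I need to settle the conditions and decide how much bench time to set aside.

The standard route is to couple and oxidise in pyridine, and its weakness is that pyridine is also a nucleophile. When the H-phosphonate is on the anomeric position of a reactive sugar, the solvent can displace the activated phosphorus group and leave an N-glycosyl pyridinium salt. That calls for hindered 2,6-lutidine in both stages and a coupling lasting about a day.

I do have a silylated deoxypentose, but my phosphorus is on the 3′ oxygen. The anomeric carbon carries thymine. There is no anomeric phosphorus group to lose, so changing solvent would only slow me down. I will use pyridine as usual.

1. I will co-evaporate the salt twice with dry pyridine and dissolve it in another 2 mL under argon.
2. I will add hexanol (0.60 mmol), followed by pivaloyl chloride (0.60 mmol) dropwise at room temperature.
3. After five to ten minutes I will check by TLC or ³¹P NMR. As soon as the starting salt has gone I will move on, because standing with excess activator invites side reactions.
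4. I will add iodine (0.30 mmol, 76 mg) in 2 mL of 98:2 pyridine/water and stir for 15 to 30 minutes, checking that the intermediate disappears.
5. I will discharge the leftover iodine with thiosulfate in triethylammonium bicarbonate buffer and extract with chloroform.
6. I will purify on silica with a gradient of methanol in chloroform containing 1% triethylamine, then wash the product with the buffer to obtain its triethylammonium salt.
7. I will confirm that the phosphorus signal lies slightly upfield of zero and has lost its large P–H coupling. The proton integrals should show one hexyl chain and one TBS group per thymine.

One day at the bench should cover the reaction and the column.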